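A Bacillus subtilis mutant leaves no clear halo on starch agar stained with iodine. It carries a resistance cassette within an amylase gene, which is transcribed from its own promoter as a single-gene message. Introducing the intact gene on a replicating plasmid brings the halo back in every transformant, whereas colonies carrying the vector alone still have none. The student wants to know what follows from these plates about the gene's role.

Credit the halo to the amylase gene. To derive this, write out what each manipulation changes. An insertion removes the gene's function plus that of any cotranscribed downstream genes it silences. The plasmid returns the gene's function plus any downstream expression revived by recombination with the chromosome. Rescue is ambiguous when that second term could explain it.

For a single-gene message, the second term is zero. Whether the plasmid stays free or integrates, the function restored is amylase. The vector control excludes backbone effects, so the plates support the usual conclusion.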